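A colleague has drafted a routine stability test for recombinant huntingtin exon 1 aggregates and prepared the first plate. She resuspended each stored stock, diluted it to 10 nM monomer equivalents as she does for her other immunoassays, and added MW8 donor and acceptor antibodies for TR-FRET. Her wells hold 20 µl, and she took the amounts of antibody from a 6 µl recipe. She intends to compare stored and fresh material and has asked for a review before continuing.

The plate should be remade with about fifty times more aggregate. Diluting guards against antigen excess in many assays, but MW8/MW8 TR-FRET has a floor near 40 nM and a range of about two log units. Her fresh and stored samples would probably both sit at background, and their agreement would say nothing about stability. These antibodies achieve picomolar detection in electrochemiluminescence, where aggregates are captured and background is washed away.

She should begin near 500 nM final, for instance by mixing 10 µl of 1 µM sample with 10 µl of antibodies. The larger well also needs about 3.3 ng MW8-terbium and 33 ng MW8-d2 to preserve their concentrations, although that correction alone is unlikely to rescue 10 nM samples.

Since the floor is an approximate guide with little evidence behind it, she should titrate twofold from a few micromolar to about 20 nM. She should then work high in the proportional region, keeping her most depleted sample several times above the concentration that gives the blank mean plus three standard deviations.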